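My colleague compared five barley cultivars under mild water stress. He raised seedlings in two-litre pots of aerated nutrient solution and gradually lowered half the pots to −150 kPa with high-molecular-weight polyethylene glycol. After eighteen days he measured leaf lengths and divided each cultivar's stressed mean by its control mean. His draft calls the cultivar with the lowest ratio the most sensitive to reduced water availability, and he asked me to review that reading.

Such a ranking can mislead when the stress is imposed by drying soil. Even a loose, sandy soil can roughly triple in strength by −200 kPa, reaching resistances that stunt well-watered wheat. The cultivar that looks most short of water may then be the one that reacts most to impeded roots.

These roots, however, hang in liquid. Polyethylene glycol lowers the water potential without creating anything solid for them to push through, so mechanical resistance is negligible in both treatments. Penetrometer readings and a separate impedance experiment would add nothing, and his comparison is the right one.

He should finish the analysis as usual. Taking the pot as the replicate, he should fit log leaf length to cultivar, treatment and their interaction. The interaction tests whether the cultivars lose different proportions of their leaf length. He should then give each ratio with its confidence interval. If the lowest is clearly separated from the rest, he can report that cultivar as the most sensitive to osmotically imposed water stress at the seedling stage.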